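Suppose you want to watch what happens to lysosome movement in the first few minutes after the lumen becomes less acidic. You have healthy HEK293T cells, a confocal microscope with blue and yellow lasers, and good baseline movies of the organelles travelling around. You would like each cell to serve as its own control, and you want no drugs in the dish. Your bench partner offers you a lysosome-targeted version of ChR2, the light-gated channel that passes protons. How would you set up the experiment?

A hasty experiment would get the sign wrong. You would open ChR2, assume the acid had drained, and attribute any change in movement to alkalinisation. Yet in these cells, ChR2 makes lysosomes more acidic. It raises their pH only when V-ATPase is blocked, for instance with bafilomycin. Perhaps escaping cations relieve the voltage opposing the pump, letting it outrun the leak, but that remains unproven.

So choose by net effect, and use the chloride pump NpHR3.0. Express its mCherry-tagged lysosomal version together with lysosomal pHluorin. Take a baseline with dim 488 nm light, then stimulate at 594 nm. Subtract the background and divide by the baseline, giving F/F0. You should see that climb over one to three minutes as pH rises. Use the lowest power that works, and make sure identically illuminated cells with just the tag and reporter stay flat.

Only then should you analyse movement, remembering that voltage and other ions change too. The evidence comes from this one cell line, so check the direction yourself in any other.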